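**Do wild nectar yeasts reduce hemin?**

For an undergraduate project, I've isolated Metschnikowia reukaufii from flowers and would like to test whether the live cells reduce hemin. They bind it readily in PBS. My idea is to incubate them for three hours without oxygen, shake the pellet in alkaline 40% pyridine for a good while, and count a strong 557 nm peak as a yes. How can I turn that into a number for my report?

You could end up reporting activity that your extraction created. Yeast sitting in 40% pyridine generate extra ferrous signal, most likely as their contents leak out, and long shaking gives that more time to happen.

Instead, give the pellet **1–2 minutes in 600 µL of 10% pyridine with 0.2 M NaOH**, and promptly centrifuge hard. Strengthen only the cell-free liquid: 500 µL of it, plus 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH, makes 20%. Exclude oxygen and ferricyanide throughout.

Read 900 µL in an airtight cuvette four times within 15 minutes, then once more with 10 µL of 0.5 M dithionite in 0.5 M NaOH. Your percentage is 100 times the baseline-corrected, blanked A557 without dithionite divided by that with it. Sample from zero to three hours and quote the slope.

Don't assume a wild isolate behaves like baker's yeast, for which the evidence is already sparse. Run 10%, 20% and 40% side by side, and pick the mildest that recovers enough heme without drifting.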